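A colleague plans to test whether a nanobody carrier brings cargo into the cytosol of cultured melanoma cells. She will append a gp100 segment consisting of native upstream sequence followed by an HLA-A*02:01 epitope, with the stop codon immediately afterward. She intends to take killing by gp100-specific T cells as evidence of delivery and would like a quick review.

Move the stop codon. In the pp65–IgG system, this layout loads surface HLA-A*02:01 without cell entry, so killing alone cannot demonstrate delivery. A native tail of 13 residues cures that, whereas one under about seven abolishes display. Neither finding is established for gp100 on a nanobody, so start with 13 native downstream residues and verify the design. After 3 hours at 4 °C and 4 µM, minimal peptide should give peptide–MHC staining, and fusion should not exceed carrier alone. Then accept the construct if it triggers killing at 37 °C while an escape-deficient version does not.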